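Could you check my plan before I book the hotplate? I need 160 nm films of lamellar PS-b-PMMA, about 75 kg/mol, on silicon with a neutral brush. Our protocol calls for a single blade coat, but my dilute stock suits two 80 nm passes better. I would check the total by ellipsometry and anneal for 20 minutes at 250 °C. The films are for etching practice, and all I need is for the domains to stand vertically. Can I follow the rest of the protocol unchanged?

Yes, you can. The number of passes would matter if your PS-b-PMMA formed cylinders. On a neutral surface, going from one coat to two changes PMMA cylinders from random to vertical and polystyrene cylinders from vertical to flat, even after your anneal. Your polymer forms lamellae, however. Two coats may pass through a crisscross structure early on, but after 20 minutes at 250 °C the lamellae stand vertically, just as they do in one coat. Apply your two passes, confirm the 160 nm total and give the films the full anneal as written.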